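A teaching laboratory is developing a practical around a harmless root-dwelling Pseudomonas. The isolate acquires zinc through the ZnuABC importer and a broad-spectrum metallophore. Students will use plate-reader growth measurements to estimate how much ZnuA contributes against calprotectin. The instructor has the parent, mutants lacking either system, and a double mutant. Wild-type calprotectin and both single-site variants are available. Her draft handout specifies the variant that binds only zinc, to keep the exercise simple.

Question 1. Will the draft measure what she intends?

Not reliably. Native calprotectin also captures manganese and ferrous iron. The variant leaves them available, where they may obstruct zinc uptake by the metallophore and increase dependence on ZnuA. Although it binds half as much zinc, it could produce a defect that the native protein does not. The handout should specify wild type.

Question 2. How should students obtain the estimate?

They should hold background metals constant, avoid excess manganese, and use doses ranging from harmless to strongly inhibitory for the parent. Each strain's R is its blank-corrected optical density with protein divided by that without. The defect at each dose is 1 − R(mutant)/R(parent). If none appears, a double mutant that fares worse than both singles reveals overlapping systems.

Question 3. How could they check whether the variant misleads in this species?

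They could compare the two single-site variants at equal concentration, which matches nominal zinc capacity. A defect confined to the zinc-only variant would implicate the freed metals. This needs checking because the mechanism is inferred from limited evidence in another organism.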